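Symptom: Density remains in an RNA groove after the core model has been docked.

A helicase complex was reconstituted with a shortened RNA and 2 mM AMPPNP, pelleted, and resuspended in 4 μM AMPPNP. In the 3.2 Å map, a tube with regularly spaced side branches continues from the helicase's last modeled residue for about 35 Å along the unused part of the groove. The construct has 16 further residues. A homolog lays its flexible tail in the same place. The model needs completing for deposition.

Likely cause: The helicase's own tail is ordered in the groove.

A vacant RNA site may retain nucleotide from a concentrated assembly mixture despite later dilution. That possibility takes priority when the density is isolated and about the size of one nucleotide. Here it continues directly from the protein backbone and is much longer than AMPPNP, so build protein in the normal way.

Remedy:

1. View the junction in both half-maps and at several contour levels. The connection should persist at levels where the neighboring backbone is clear.

2. Check the length against the sequence. An extended chain covers roughly 3.3 to 3.5 Å per residue, so the tube needs about ten of the 16 available residues.

3. Align the tail with that of the homolog. Use the homolog's coordinates as a starting point only if the tail itself is conserved, because extensions often diverge more than cores. Otherwise, trace it directly from the map.

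4. Extend the backbone from the last modeled residue. Add side chains in sequence order, checking that large residues fall in the large branches. Stop where the density fades.

5. Refine against one half-map with geometry restraints and assess the result against the other. Correct clashes, backbone outliers and implausible rotamers.

6. Compare any maps containing longer RNA at the same resolution. These can show whether the tail occupies the groove only when RNA is absent from that stretch.

7. Deposit the segment as part of the helicase chain. State which residues remain disordered and that the RNA was shortened. Any claim that the tail regulates RNA binding needs separate evidence, such as binding measurements with a tail deletion.

If the side chains cannot be placed confidently, retain the supported backbone and mark the register as uncertain.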